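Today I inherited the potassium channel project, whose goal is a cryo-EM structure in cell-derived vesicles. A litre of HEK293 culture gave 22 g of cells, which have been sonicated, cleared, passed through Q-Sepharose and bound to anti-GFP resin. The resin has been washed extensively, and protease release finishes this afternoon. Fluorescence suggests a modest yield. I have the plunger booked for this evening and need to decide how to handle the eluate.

With so little material I am tempted to freeze it straight away, but affinity-only vesicles can be too noisy to analyse. The step worth making time for is gel filtration. It need not sort the vesicles at all. Their exclusion from the beads separates them from the protease, stray proteins and fragments that probably spoil contrast, whereas a concentrator keeps much of that material.

I will equilibrate the Superose 6 Increase 10/300 in cold elution buffer now. After release, I will concentrate to 0.5 ml on 100 kDa regenerated cellulose, clear at 10,000g for 2 minutes, inject, and keep the void near 8.5–9 ml. Once that is down to about 30 µl, I will immediately apply 2.5 µl per glow-discharged grid, wait 5 seconds, blot for 2–5 seconds and plunge.

Neither the losses nor the size of the benefit is well established. I will keep the later fractions and freeze a pre-column control at the same vesicle concentration. Only equally good micrographs in comparable ice would persuade me to drop the column.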